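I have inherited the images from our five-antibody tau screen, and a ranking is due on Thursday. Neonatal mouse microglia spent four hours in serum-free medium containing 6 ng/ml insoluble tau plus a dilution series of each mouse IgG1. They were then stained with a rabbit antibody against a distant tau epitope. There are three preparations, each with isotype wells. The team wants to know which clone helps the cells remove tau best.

A quick sort by brightness could put our worst clearer first. Staining shows uptake minus degradation. Fcγ receptor engagement speeds clearance and can roughly halve the signal, whereas complexes entering without it pile up. I'll measure above-background tau spot area per viable cell, divide by the matched isotype within each preparation to get R, and rank by 1 − R across doses. Dimness could also mean masking or blocked entry, and the supporting evidence is limited, so I'll check that tau rebounds with anti-CD16/CD32 or an effectorless version of each hit.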